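A hasty reader of a poor carbon dioxide extraction yield concludes that the run was too short. But milder conditions can lower the total recoverable from a plant, perhaps because its matrix holds compounds back. Assuming a constant total makes this look like slowness, and promises too much from waiting. More generally, a model that is denied one kind of change will report another.

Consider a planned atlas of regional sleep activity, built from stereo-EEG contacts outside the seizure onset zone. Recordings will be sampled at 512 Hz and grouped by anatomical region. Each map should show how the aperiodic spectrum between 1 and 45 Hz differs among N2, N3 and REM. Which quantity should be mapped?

Reducing a curve to one quantity usually means holding something else still, and any movement there contaminates the quantity chosen. Intracranial spectra run fairly flat and then fall beyond a knee. A straight log-log fit pins that knee at zero, as the extraction model pinned the total, and slope stands in for extraction speed. A lower knee steepens the line, so a slope atlas would suggest exponent changes in N3 where the bend had merely moved.

Which parameter really varies has to be learned from recordings. Present evidence, which is exploratory, puts the stage effect in knee frequency. The knee-model exponent is nearly constant across these stages, and follows neither broadband nor 30–45 Hz slopes. For each region and stage, fit log10 P = b − log10(k + f^χ), allowing up to eight peaks 1–12 Hz wide. Check it against the line by the Bayesian information criterion, flag out-of-range knees, and make k^(1/χ) the principal map.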